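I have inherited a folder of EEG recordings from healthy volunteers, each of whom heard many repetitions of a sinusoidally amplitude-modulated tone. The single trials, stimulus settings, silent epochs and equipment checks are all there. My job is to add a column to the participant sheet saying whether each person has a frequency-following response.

My first instinct is to look at the carrier, fc. But modulation at fm also puts sound at fc − fm and fc + fm, and a healthy person can have a detectable response at one of these sidebands alone. I would wrongly mark that person negative.

So I will list all three frequencies before opening the data and strike any that fall on mains harmonics, leaving K targets. I will average each person's trials, subtracting the polarity averages if polarity alternated, because adding cancels my targets. Then I will transform an unpadded window holding whole cycles of each.

Each target's power gets divided by the mean of M nearby bins, skipping mains harmonics and other response frequencies. For locally flat noise, that ratio follows F(2, 2M). One target passing at 0.05/K earns a yes, and I will note which. Otherwise I will review noise and trial count before entering "not detected," which does not establish impairment.

I expect only a few extra responders, and the evidence for that gain is thin. Equally many silent epochs will let me estimate false positives, and a clamped-tube recording will check for leakage.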